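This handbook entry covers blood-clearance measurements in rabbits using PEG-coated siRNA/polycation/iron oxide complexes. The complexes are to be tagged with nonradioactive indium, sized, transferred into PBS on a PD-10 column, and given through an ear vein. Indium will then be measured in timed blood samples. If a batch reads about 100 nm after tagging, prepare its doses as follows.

The sizing precedes the column, yet these complexes contain an added micron-scale population after desalting.

1. Push the combined fractions through a sterile 0.22 µm membrane to remove those aggregates, which might otherwise catch in the lungs. Expect about 80% back from the filter.
2. Assay the filtrate's particle concentration, because the preparation leaves it far weaker than the stock.
3. Multiply the rabbit's mass by the dose per kilogram and divide by the assayed concentration to obtain the correct volume. Check it against the permitted limit, then load the syringe.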